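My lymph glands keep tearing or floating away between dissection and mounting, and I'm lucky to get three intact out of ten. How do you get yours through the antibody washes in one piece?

The most reliable way is to leave the gland attached to the mouth hooks, brain and carcass until it is on the slide. Most tearing comes from handling it bare or unfixed, and most losses come from pipetting.

1. Dissect in cold PBS without detergent. Pin the larva ventral side up on Sylgard, open it along the ventral midline and gently remove the gut, leaving the brain and dorsal vessel alone. Avoid pulling on fat body near the gland.
2. Fix it while pinned in fresh 4% formaldehyde for 20 to 30 minutes at room temperature. Work in small batches so that nothing waits more than about 15 minutes.
3. Unpin and move the carcasses to a glass well dish, holding only the cuticle. Use PBS with 0.1% Triton from here on, and precoat tips with BSA to prevent sticking.
4. Change solutions under the dissecting microscope with a fine tip, leaving the tissue covered and adding liquid down the wall. Three ten-minute washes without rocking are usually enough. Keep the removed liquid in a spare well until you've counted your samples.
5. Incubate in primary antibody overnight at 4°C in a humid box, and in secondary for two hours at room temperature.
6. Equilibrate in 50% glycerol, then free the gland in a small drop of mountant on the slide. Cut the dorsal vessel behind the lobes with fine needles, steer by the brain and detach that last. Support the coverslip with tape spacers.

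If you still lose some, inspect them after fixation, washing and mounting to find the step responsible. For persistent washing losses, move them between wells in a mesh basket. If fillets are too slow, invert the front half of the larva and stain that.

With parasitized larvae, the primary lobes naturally disperse, often by about a day after infestation, so dissect earlier and practice on uninfested third instars.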